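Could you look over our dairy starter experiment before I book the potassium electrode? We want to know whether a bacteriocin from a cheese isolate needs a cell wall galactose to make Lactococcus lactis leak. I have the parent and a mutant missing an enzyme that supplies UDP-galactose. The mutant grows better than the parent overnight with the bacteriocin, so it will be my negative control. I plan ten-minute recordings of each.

First obtain a deletion of the transferase that attaches that galactose, and pilot it beside your two strains at the intended dose for ten minutes. Accept a negative control only if its treated and untreated potassium traces match. Losing a supply enzyme can leave enough receptor for almost full efflux, and overnight growth can overstate or understate the early response. That warning comes from colicin N in E. coli, so your mutant may behave differently. If it responds while the transferase deletion does not, analyse its wall sugars before dismissing galactose.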